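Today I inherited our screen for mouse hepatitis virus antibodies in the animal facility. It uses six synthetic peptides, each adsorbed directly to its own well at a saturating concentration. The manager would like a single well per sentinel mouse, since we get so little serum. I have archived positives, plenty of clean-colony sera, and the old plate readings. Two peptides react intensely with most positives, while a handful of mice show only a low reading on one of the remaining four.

I should coat just the two intense peptides, at half the usual total each, and test that pair against separate wells on the same mice. Directly coated pairs have a mixed record across labs, so I can't assume even this will work.

Using all six would probably not rescue my low reactors. A shared well tends to read below a serum's best peptide, despite ample antigen, most likely because fewer antibodies can grip two matching molecules. Those mice have the least signal to spare.

Keeping detection reagents constant, I'll subtract each serum's uncoated-well reading and set the pair's cutoff from clean-colony sera. Then I'll calculate retention as mixed signal divided by highest individual signal, treating weak reactors separately. Any mouse whose best signal is below the cutoff divided by typical retention is at risk. If retention were one half, a mouse would need twice the cutoff.

Further peptides must gain more positives than they cost at unchanged specificity. If independent sera show that the finished mixture misses too many mice, we keep separate wells.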